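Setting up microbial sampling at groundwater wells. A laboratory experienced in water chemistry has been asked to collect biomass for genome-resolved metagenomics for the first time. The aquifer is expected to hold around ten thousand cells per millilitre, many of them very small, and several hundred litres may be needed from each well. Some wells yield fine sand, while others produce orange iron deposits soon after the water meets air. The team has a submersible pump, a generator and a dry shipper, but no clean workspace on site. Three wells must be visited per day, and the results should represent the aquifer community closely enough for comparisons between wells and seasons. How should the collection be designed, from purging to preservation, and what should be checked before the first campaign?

I would pump through a closed line onto sterile 0.1 µm polyethersulfone capsules and freeze them at the well. This needs no clean workspace, excludes the air that precipitates iron, and catches small cells that pass 0.2 µm. Expect at most a few micrograms of DNA from 300 L.

- Purge about three well volumes, until pH, conductivity, oxygen and temperature stabilise. Keep the intake at a fixed depth within the screen, clear of sediment, and the generator downwind.
- Use dedicated, opaque tubing with low oxygen permeability, a bypass, a pressure gauge and an outlet water meter. Vent all air before filtering.
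- Filter at roughly 1 to 2 L/min per capsule, below about 1 bar, collecting duplicates in parallel. At 2 L/min, 300 L takes 2.5 hours, so three wells daily may require smaller volumes or a second rig.
- Avoid routine prefiltration. At sandy wells, pump more slowly and add a 50 to 100 µm mesh if necessary. Spun or pleated depth cartridges can trap bacteria far below their rating. Freeze whatever the mesh catches.
- Expel residual water, cap, bag and freeze immediately, then store at minus 80 °C. Record volumes and take samples for chemistry and fixed cell counts.
- Between wells, clean the pump with dilute bleach, if compatible, and rinse thoroughly. Include a daily equipment blank and extraction blanks.

Before the campaign, rehearse through to sequencing at one sandy and one iron-rich well. Compare SYBR Green counts at the wellhead, after any mesh and in the filtrate to locate losses. Test extraction with a mock community spike, since iron oxides bind DNA; phosphate buffer often helps. Aim for at least 100 ng, and confirm that the capsules fit the shipper and can be opened cleanly.

If yields allow, 142 mm membranes are cheaper and easier to extract, though harder to handle outdoors. Tangential flow is the fallback for persistent clogging. Whichever you choose, keep it identical across wells and seasons.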